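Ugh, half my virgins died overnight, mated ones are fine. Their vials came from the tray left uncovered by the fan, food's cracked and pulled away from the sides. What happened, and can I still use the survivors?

They almost certainly dehydrated. The fan dried out the food, which is their only water source, and some may also have got trapped in the cracks.

Tip the survivors onto fresh, moist food now. Those that look normal after a day or two are fine for crosses. For gut work, lifespan or any comparison with the mated flies, collect new virgins with age-matched mated siblings, because only one group was stressed and you've selected its hardiest members.

Discard the rest of that tray, and keep spare vials plugged and bagged at 4°C, warming them before use.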